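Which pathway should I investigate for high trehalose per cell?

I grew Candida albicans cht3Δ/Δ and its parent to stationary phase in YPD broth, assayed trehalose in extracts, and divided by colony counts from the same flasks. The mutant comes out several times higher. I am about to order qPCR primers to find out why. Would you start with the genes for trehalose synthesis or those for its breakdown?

First repeat the assay on cells grown so that you can count them. Culture both strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) for 24 hours at 30°C, then restreak for 14 hours at 30°C. Take them straight off the agar into PBS, wash, and use that suspension for both counting and extraction.

Your denominator could explain the entire effect. This mutant stays clustered in YPD broth, including at stationary phase, and each cluster founds one colony. With m cells per cluster, trehalose per cell is overstated about m-fold. Sonicating may not sever the connections.

On Winge plates the mutant should separate like its parent. That rests on sparse, descriptive evidence, so determine m yourself by dividing cell bodies by particles for a few hundred particles per strain.

Trehalose also responds to nutrition, so the new result applies to those plates. To test your original stationary cultures, normalize to cell bodies counted under the microscope. Order primers only if a difference survives a sound count.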